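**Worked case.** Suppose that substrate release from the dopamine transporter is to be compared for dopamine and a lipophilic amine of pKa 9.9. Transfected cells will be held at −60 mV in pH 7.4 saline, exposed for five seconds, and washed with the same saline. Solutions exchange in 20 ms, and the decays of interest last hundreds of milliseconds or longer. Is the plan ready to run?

Perfusion speed is the customary concern, but 20 ms is ample for these decays. More troublesome is the assumption that clearing the bath removes a substance able to pass through lipid. Such substances accumulate in enclosed spaces and drain back onto their targets long after the supply stops.

At the serotonin transporter, lipophilic amines can enter cells uncharged, suppress current from inside, and renew it on their way out. If that happens here, the amine will be credited with slower release than it has. Findings are mixed even for that transporter, so for this one it is a suspicion to be tested.

The plan needs two changes. First, record both substrates at external pH 5.5 from the beginning, lowering the neutral fraction roughly 80-fold. Keep the pipette at 7.2, and establish with a dopamine concentration-response curve that this transporter tolerates the acid.

Second, because back-diffusion can sustain a tail even at pH 5.5, switch from five to ten times Km directly into saturating blocker. Cocaine at 100 µM serves for the serotonin transporter, where it can abolish the whole apparent difference from serotonin. Here, verify that block develops well ahead of the decay. Then fit both substrates in buffer and in blocker, and count any slowness that the blocker removes as rebinding.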